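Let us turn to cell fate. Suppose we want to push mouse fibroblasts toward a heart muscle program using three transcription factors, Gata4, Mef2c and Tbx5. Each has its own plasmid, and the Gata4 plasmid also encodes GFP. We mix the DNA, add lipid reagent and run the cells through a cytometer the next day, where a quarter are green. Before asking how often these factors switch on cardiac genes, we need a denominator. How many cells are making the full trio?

You may want to answer a quarter, since the plasmids shared a tube. But green reports only the Gata4 plasmid. A cell can swallow thousands of copies and express none, so abundant uptake guarantees little. For planning, assume that only about half of the cells expressing anything will detectably express all three. Adding DNA tends to harm cells without closing that gap. Nor can you multiply the three separate efficiencies, which gives too low an answer.

So we make each plasmid announce itself with a different fluorescent protein. We transfect each alone to set compensation. Then we prepare three mixtures, each missing one plasmid, and use each to draw the threshold for its missing color. These are fluorescence-minus-one controls. Among live single cells, we report the fraction above any threshold and, separately, the fraction above all three. That second number is our denominator.

Treat my "half" cautiously, because it rests on one human line and one lipid reagent. Your own three-color count will tell you the value for fibroblasts.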